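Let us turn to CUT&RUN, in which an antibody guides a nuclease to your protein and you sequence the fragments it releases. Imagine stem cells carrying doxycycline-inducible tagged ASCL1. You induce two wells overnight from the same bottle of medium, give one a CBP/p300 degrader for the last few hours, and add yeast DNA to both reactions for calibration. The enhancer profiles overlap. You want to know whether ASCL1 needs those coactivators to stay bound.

Match the protein between wells before interpreting those profiles. Measure nuclear ASCL1 by quantitative immunoblot after the full treatment. If it differs, titrate doxycycline in the degrader well to reach the control level, then repeat CUT&RUN, confirming abundance and depletion alongside. Why bother? Losing CBP/p300 even briefly can turn an inducible transgene up, and plentiful protein binding weakly can release as many fragments as scarcer protein binding well. Yeast DNA calibrates fragment recovery and cannot tell these apart. The increase has thin evidence across cell types, so let your own blot decide.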